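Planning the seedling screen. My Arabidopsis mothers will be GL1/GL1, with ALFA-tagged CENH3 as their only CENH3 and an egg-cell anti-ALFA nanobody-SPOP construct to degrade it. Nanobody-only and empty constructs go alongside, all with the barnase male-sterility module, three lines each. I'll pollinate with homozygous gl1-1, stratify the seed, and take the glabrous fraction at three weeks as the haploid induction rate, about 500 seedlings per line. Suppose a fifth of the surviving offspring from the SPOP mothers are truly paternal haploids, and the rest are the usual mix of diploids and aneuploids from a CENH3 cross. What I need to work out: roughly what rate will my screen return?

A paternal haploid carries only gl1-1 and is glabrous, whereas a biparental diploid is GL1/gl1-1 and makes trichomes. Among 500 surviving seedlings, the stated frequency therefore supplies about 100 glabrous haploids. What remains is how many of the other 400 could also look glabrous.

The marker reports loss of maternal GL1, so a seedling that lost only maternal chromosome 3, or the relevant segment, could be miscounted. Raising the result from 20% to 25% would take 25 such seedlings. If roughly 100 to 150 of the offspring are aneuploid, about a fifth of them would have to lack GL1 throughout the scored leaves. That is unlikely. Surviving aneuploids from these crosses mostly carry additional chromosomes or fragments and keep a maternal GL1 copy, while monosomy and large deletions tend to reduce survival. Later losses produce mosaics, which often show trichomes on some leaves. A handful of false positives is plausible, adding perhaps a percentage point or two.

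Seed abortion does not alter the calculation, because the one-fifth figure already refers to survivors. Selfed offspring could dilute the rate, but barnase male sterility should make them negligible.

The screen should return roughly 20%, or about 100 glabrous seedlings per 500 in a SPOP line, with at most a slight upward bias. Sampling alone gives an approximate 95% range of 16.5% to 23.5%. Nanobody-only and empty lines should be near zero, provided the tag and nanobody binding leave CENH3 functional. Scoring only plants whose true leaves are all glabrous, and checking a subset by flow cytometry, is enough to report this as the haploid induction rate among surviving seedlings.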